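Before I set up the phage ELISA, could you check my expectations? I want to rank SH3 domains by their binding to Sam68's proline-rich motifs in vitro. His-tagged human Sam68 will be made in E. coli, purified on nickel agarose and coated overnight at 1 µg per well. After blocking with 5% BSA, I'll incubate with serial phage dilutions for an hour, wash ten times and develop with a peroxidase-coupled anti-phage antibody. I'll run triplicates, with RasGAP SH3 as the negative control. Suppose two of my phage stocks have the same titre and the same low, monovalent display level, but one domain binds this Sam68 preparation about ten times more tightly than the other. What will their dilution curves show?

Your two stocks are matched on the things that usually confuse this assay. Equal titre and equal monovalent display give equal concentrations of SH3 domain, with no avidity advantage and the same signal per retained phage. Even 10^12 phages per mL is only about 2 nM, and the displayed domain is a fraction of that, so binding should be well below saturation and roughly proportional to phage concentration divided by the dissociation constant.

The washes could alter the size of the gap. SH3 complexes often dissociate quickly, and although rebinding to a dense Sam68 coat helps retain phage, the weaker domain will probably lose more. That could stretch the separation beyond tenfold. Reversing it would require the tighter domain to dissociate faster, which is unlikely.

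Bacterial Sam68 also lacks the arginine methylation and phosphorylation that can modify SH3 binding in human cells. That matters if you later extrapolate to cells, but your aim is an in vitro ranking and the tenfold difference applies to this very preparation, so it does not change the prediction.

Expect the tighter binder's curve to sit at lower phage concentrations, reaching the same absorbance with roughly ten times fewer phages, or fewer still if washing penalises the weaker one. Both should fall towards the RasGAP background on dilution, with the weaker arriving first. Rank them by the horizontal shift at a common absorbance in the rising part of the curves. Any shared plateau probably reflects detection saturation, so treat the midpoints as relative binding measures and not as dissociation constants.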